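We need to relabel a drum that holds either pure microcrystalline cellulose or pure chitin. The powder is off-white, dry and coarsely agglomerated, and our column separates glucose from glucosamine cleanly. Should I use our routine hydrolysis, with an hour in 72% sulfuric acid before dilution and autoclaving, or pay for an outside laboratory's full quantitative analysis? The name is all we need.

Confusing the two sugars would be the obvious fear, but your column rules that out. The coarse particles are more interesting, because a reagent that enters a solid slowly can leave its centre unmeasured. Some agglomerated celluloses give too little glucose after an hour in acid, probably for that reason, and their composition comes out distorted.

That matters when the answer depends on how much sugar is released. Yours depends only on which sugar appears. Even partly hydrolysed cellulose gives glucose, and undissolved cores cannot turn it into glucosamine.

Use the routine method. Swell about 5 mg in 50 µL of acid for an hour, add 1.45 mL of water, and autoclave for an hour at 121 °C. Centrifuge, run the supernatant against both sugar standards, and label the drum cellulose if the main peak is glucose.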